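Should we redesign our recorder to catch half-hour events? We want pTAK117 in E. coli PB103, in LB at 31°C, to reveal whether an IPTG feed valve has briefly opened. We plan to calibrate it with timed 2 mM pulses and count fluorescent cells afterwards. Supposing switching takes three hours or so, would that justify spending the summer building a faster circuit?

Not by itself, because the decision depends on how much IPTG the valve delivers. A delay of hours is expected at 2 mM, even though that concentration is fine for sustained induction. Give the same cells 10 mM and roughly a third to a half will remember 30 minutes. Your calibration could overstate the shortest detectable event by more than a factor of two and condemn a usable recorder.

Work out the concentration the cells would see during a valve event. Add it to a series of 2, 5, 10 and 20 mM, and pulse each for 15, 30 and 60 minutes. Avoid interpolating, since 5 mM can give nothing and the response can flatten by 10 mM.

Wash twice, allow three hours in plain LB, and count at least 500 cells per treatment, thresholding on uninduced cells. Carry continuous-induction and feedback-free controls. List every minimum with its dose, on-fraction and time after washing. Check your intended readout delay too, as the signal can fade after a day.

Keep the present circuit if half an hour at the valve's real concentration leaves a clear on-population when you need to read it.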